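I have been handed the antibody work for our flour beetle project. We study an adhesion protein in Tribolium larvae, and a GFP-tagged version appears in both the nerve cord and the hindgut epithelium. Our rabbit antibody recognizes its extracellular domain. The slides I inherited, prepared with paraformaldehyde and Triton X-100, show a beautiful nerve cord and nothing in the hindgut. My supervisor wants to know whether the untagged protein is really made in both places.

The usual approach would be to fix, stain and treat the nerve cord as proof that the procedure worked. Its flaw is that detection can fail in just one tissue. Fly Basigin behaves this way: fixing first preserves neuronal staining but loses the epidermal signal, which appears when the primary goes on live. Our reporter gives me reason to test that possibility.

The order of antibody and fixative is my main variable, so I will proceed as follows.

1. I will dissect untagged larvae, exposing the hindgut surfaces, and cover the unfixed tissue with primary for 15 minutes at room temperature. I will begin at 1:100 in saline, leaving out detergent so that membranes stay intact.
2. I will give three PBS rinses of 3 minutes each.
3. I will transfer straight into 4% paraformaldehyde and shake gently for 18 minutes at room temperature.
4. I will wash, permeabilize and block, trying 0.3% Tween-20 first.
5. I will add a counterstain for cell outlines.
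6. I will apply secondaries, wash and mount.

The rat Basigin antibody reportedly needs Tween-20 instead of Triton, although that swap alone does not rescue the epidermis. Ours may differ, so I need both staining orders with each detergent, plus no-primary samples, all imaged identically. I will titrate on the hindgut itself.

If a signal appears, I must remember that antibodies can cluster proteins on living cells and that GFP can misplace them. Agreement between the two would be encouraging, and loss of staining after RNAi would test specificity.

If it stays dark, I still cannot declare the protein absent, because live labeling misses intracellular pools and surfaces the antibody cannot reach. The precedent is qualitative and rests on one fly antibody, so these timings are only starting conditions for beetles.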